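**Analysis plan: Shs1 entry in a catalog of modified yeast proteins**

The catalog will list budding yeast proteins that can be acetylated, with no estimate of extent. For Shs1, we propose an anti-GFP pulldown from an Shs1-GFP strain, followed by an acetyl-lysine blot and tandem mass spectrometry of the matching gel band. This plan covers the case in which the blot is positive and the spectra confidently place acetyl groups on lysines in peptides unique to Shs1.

**Suitability of the strain.** C-terminal GFP or triple-HA substantially lowers the acetyl-lysine signal of Shs1. This matters when one wants its native level of acetylation, or might take a faint band as evidence of none. For those purposes, Shs1 should be left untagged and collected through Cdc11-GFP.

Our entry asks only whether Shs1 can be modified, and in the case covered here the peptides locate the modification on Shs1 itself. Acetylation of GFP or of a co-migrating protein could not account for those spectra. A reduced signal does not undermine such a positive finding, so we will use the tagged strain as proposed and build no other.

**Processing.** We will run the pulldown beside a mock purification from cells without the fusion. We will archive the blot with the annotated spectra and list the modified residues by their positions in native Shs1. Band brightness will not enter the score, and the construct will be named in the methods field.

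**Decision.** With the positive band and Shs1-specific acetylated peptides in hand, we will enter Shs1 as a protein that can be acetylated.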